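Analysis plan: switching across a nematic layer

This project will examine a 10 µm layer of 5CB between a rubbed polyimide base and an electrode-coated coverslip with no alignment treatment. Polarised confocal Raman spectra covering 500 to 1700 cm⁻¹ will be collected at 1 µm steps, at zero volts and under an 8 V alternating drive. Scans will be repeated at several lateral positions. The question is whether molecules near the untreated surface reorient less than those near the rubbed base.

The conventional analysis divides the field-off intensity at 1605 cm⁻¹ by the field-on intensity and compares depths. This mixes reorientation with optics. Switching changes the refractive index, shifting and distorting the focal volume by an amount that depends on depth and voltage. A gap can therefore be mostly optical even when the surface treatments seem to explain it. We will instead normalise every spectrum before comparing depths.

1. We will use the 625 cm⁻¹ band of 5CB as the reference, N, for the 1605 cm⁻¹ band, S. When the laser polarisation is rotated on a uniformly aligned, untwisted cell, N must stay constant while S oscillates. An orientation-dependent reference would invalidate the correction.

2. We will measure through the coverslip with a small pinhole, such as 25 µm, to preserve depth resolution.

3. We will locate the buried interface in a companion cell with a 0.5 µm PMMA alignment layer containing roughly 1 mM [Fe(bipy)₃](BArF)₂. With 532 nm excitation, its 1486 cm⁻¹ band peaks at the interface, and an intensity change on switching reveals a focus change. Normalisation will still use N, which shares the sampled volume with S.

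4. With polarisation along the rubbing, we will calculate the primary outcome, R = (S_off/N_off)/(S_on/N_on), at each depth. We will also report our cell's optical factor, N_off/N_on, since its size may not transfer between designs.

5. We will estimate the relative uncertainty in R by adding those of all four intensities in quadrature. Only a depth difference that survives normalisation and exceeds this uncertainty will support different reorientation.

6. We will assess initial ordering separately from S_off/N_off and check that field-on spectra at 0° and 90° polarisation coincide, as expected for alignment along the viewing axis.

Similar R values will not exclude an anchored layer thinner than our resolution. If N is unusable, we will report that raw ratios cannot establish different reorientation.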